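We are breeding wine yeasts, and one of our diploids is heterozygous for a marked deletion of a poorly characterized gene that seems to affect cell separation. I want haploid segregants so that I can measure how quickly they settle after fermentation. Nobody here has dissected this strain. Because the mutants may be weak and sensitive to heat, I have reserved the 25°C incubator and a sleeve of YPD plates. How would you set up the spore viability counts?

Spore survival at a given temperature can depend on the medium. In the laboratory strain W303, hof1Δ spores die on YPD at 25°C, yet most form colonies on synthetic glucose agar. That is only one gene in one background, so test whether yours behaves similarly. Divide tetrads from one sporulation between YPD and fully supplemented synthetic plates, at both 25°C and a cooler temperature. For each condition, divide mutant colonies by wild-type colonies. Recover and maintain your segregants wherever that ratio is nearest one, staying with YPD if it works well.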